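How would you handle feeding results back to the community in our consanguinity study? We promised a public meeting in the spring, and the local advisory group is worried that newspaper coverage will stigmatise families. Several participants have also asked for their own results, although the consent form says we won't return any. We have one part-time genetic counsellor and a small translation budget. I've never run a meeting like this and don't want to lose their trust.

I'd plan the meeting with the advisory group, share only community-level findings, and tell participants before anyone else. Hold two or three small invited sessions first, then the public meeting you promised, chaired by someone trusted locally. Allow about 20 minutes for the talk and twice that for questions, including anonymous written ones.

Give risks as absolute numbers, say that most children of related parents are healthy, and explain what help is available. Leave out pedigrees, village names and small counts that could identify families. Spend the translation budget on an interpreter and a one-page summary, tested on a few residents.

Assume a journalist will attend. Agree a press statement and one spokesperson with the advisory group, ask for no photography, and consider briefing a responsible reporter beforehand.

I wouldn't return individual results under the present consent. Tell those who asked personally, before the meeting, and explain that research results aren't clinically validated. Use your counsellor's hours for private appointments and referrals, starting with anyone who is pregnant, planning a family or caring for an affected child. Returning results later would need ethics approval, fresh consent and confirmation in a clinical laboratory, so ask your committee now how to handle any serious, actionable finding.

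Finally, rehearse with the advisory group, especially your answer to "Are you telling us not to marry our cousins?"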